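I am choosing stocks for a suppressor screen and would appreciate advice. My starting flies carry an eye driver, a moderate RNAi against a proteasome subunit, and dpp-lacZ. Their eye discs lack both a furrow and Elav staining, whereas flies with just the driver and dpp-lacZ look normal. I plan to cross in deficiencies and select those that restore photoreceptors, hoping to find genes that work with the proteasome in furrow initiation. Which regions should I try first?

Furrowless discs can arise when a partial knockdown slows the furrow and a reporter, harmless by itself, tips the tissue into complete failure. Your screen could then recover suppressors of the reporter's contribution.

Before ordering deficiencies, raise driver-only and RNAi siblings with and without dpp-lacZ at one temperature. Compare furrow frequency and the Elav-positive fraction of the eye field. If reporter-free knockdowns make posterior medial photoreceptors, initiation occurs and the reporter chromosome is an enhancer. In that case, screen without it for improved progression, using phospho-Mad staining in those discs to help prioritize regions.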